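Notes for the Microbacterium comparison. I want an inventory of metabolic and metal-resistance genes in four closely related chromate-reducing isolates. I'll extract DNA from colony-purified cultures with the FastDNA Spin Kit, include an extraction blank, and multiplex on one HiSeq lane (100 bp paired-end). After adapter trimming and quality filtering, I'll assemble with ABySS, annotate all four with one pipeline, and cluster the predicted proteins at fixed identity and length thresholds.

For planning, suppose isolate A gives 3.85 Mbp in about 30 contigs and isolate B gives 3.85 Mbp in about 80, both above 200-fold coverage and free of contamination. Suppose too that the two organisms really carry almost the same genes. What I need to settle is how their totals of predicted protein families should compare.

The obvious expectation is nearly equal totals. At roughly one gene per kilobase, each assembly should encode around 3,600 to 3,800 proteins, which will collapse into somewhat fewer families under the same clustering rules.

Could the unfinished assemblies be missing enough sequence to upset that, especially B's? It would take large stretches of unique DNA dropping out of one and not the other. Above 200-fold coverage, very little unique sequence goes unread, and contigs mostly end at repeats such as rRNA operons and insertion sequences. Collapsing repeated copies rarely removes a family, because one copy remains. The matching assembly lengths also argue against a large loss from either isolate. B has about 50 extra breaks, and even if each one split or removed a gene, that would affect only roughly 1 to 2% of the total. Fragments could push the count slightly up or down.

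The expectation holds. A and B should have almost the same number of protein families, probably within a few tens of each other, with the great majority shared.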